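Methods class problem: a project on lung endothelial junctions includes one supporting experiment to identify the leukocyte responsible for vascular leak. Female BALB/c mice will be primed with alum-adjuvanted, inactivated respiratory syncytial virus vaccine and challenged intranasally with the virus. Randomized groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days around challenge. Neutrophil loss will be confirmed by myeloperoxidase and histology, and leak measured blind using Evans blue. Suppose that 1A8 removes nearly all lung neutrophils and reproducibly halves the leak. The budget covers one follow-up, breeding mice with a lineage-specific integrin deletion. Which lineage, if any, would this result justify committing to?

Halving the leak would show that something 1A8 does matters. Randomization, blinding and reproducibility make chance or scoring bias unlikely, and the isotype controls for giving rat IgG. Histology also avoids the problem of bound antibody masking Ly6G in flow cytometry. I can accept that the neutrophils are gone, but I still need to know what else went with them.

The antibody will reach any accessible cell bearing Ly6G. Unlike anti-Gr-1, it does not recognize Ly6C, so direct monocyte depletion is a small concern. In an ordinary neutrophilic model, that would be nearly enough. Here, though, alum and inactivated RSV in BALB/c mice prime a strong Th2 response, and challenge typically brings many eosinophils into the lung. My recollection is that some mouse eosinophils express Ly6G, particularly under IL-5-rich or allergic conditions. I do not know how efficiently these doses would remove them, but three injections give sustained exposure, and eosinophil granule proteins can themselves increase vascular permeability.

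The planned checks would not separate these possibilities. Histology scored for neutrophils says nothing about eosinophil survival, and common myeloperoxidase activity assays also detect eosinophil peroxidase. Loss of both populations could therefore look like a clean neutrophil depletion. The remaining half of the leak does not help, since it could come from surviving eosinophils, T cells or viral injury. Nor would the result favor eosinophils, as neutrophils remain a perfectly plausible cause.

The result alone would not justify committing to either lineage, because there is a credible risk of spending the only follow-up on the wrong cell. Before breeding, I would count eosinophils blind in sections already collected from both groups, using a specific stain such as anti-major basic protein. If they are preserved, I would commit to the neutrophil deletion. If they also fall, the experiment has not identified the responsible leukocyte, and I would hold off breeding.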